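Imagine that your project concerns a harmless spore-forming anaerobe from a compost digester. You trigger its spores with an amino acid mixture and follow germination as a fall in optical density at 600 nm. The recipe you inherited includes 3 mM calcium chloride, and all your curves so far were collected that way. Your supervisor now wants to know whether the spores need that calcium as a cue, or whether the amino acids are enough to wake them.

Most of you would reach for a chelator. But consider Clostridioides difficile, where calcium appears to do two jobs. Millimolar amounts act as a co-germinant, while low-micromolar amounts seem necessary for germination to proceed, probably as a cofactor. Chelation takes away both, so an optional cue looks essential. We do not know whether your organism behaves this way, but you can design the experiment to find out.

The decisive step is to leave out the calcium chloride and keep your ordinary buffer. Add no EGTA, and skip Chelex, which could have the same effect, although that has not been tested. Compare these wells with the full recipe. Use spores lacking calcium dipicolinate if you can, because otherwise early germinators supply calcium to their neighbors and you cannot exclude that as a cue.

Next, treat depletion as its own experiment. Run EGTA from zero to 50 µM, crowding your points between 2 and 10 µM. That range is borrowed from one C. difficile background in HEPES/NaCl at pH 7.5, so yours may differ. Take the lowest dose that largely blocks germination and set up four conditions: nothing extra, EGTA, equimolar calcium chloride, and the two together.

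Then check anything that looks flat. Dipicolinate-free spores can give a smaller optical change and need more germinant. Include a stronger germinant mixture and a nongerminating control for settling, and watch doubtful samples by time-lapse phase contrast.

What can you conclude? Germination without added or spore-released calcium means that the cue is dispensable. If EGTA inhibits, matched calcium at least partly rescues, and that calcium alone does nothing, you also have support for a trace requirement. If calcium alone stimulates, that dose cannot tell the jobs apart. Do not claim calcium independence or a proven cofactor, because traces remained, EGTA binds other metals, and you have identified no target.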